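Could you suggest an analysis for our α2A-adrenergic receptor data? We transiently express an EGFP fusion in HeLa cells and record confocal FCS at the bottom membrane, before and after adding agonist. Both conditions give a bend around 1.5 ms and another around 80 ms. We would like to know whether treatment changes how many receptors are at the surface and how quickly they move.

Most people would fit membrane diffusion with millisecond blinking, but that can count intracellular receptors as surface ones and mask internalization. Your focus reaches into the cytoplasm, where membrane-bound receptor can produce the early bend without any cleaved EGFP.

Instead, add a fast 3D diffusion term to the slow 2D term, and multiply their sum by photophysics starting near 5–10 µs. Before comparing treatments, remeasure several cells with the pinhole twice as wide. If the early time lengthens, report it separately as fast intracellular diffusion. If it holds steady, retain blinking.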